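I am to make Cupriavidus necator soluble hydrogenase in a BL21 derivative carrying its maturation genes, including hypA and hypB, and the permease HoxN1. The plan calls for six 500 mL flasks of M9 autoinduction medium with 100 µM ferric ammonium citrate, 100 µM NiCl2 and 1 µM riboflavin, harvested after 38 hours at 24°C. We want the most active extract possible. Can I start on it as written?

One ingredient of the active site is fixed at a generous level, with nothing to show that this strain wants so much. A supplement can stop helping, and start costing activity, at a dose that suits another production system well.

Here that ingredient is nickel. Even 30 mg/L of a 200 kDa enzyme holds only 0.15 µM, though incomplete uptake means I must offer more. For this enzyme and medium, 1 µM can suffice, and with HoxN1, 25–100 µM can substantially lower activity and impair growth. Toxicity is plausible but unproven. I could get six weak flasks and blame the construct.

Yet I can't make low nickel a rule. The IPTG-induced regulatory hydrogenase can keep gaining up to 100 µM even with a permease, and nobody knows why labs disagree.

So the big flasks wait. I'll grow triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, harvest them together, and record growth and specific activity, hoping for 4–7 U/mg. Then I'll scale up at the lowest dose that reaches the maximum, which I expect to be near 1 µM.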